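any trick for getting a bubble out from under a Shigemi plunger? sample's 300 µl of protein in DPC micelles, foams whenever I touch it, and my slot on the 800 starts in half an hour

Spin it first. Ease the plunger out and give the tube a minute or two in a hand centrifuge, or at roughly 100 to 200 g in a well padded holder with room for the tube to clear the lid. That collapses DPC foam much faster than waiting. If it's mostly froth, transfer it to a microfuge tube, spin for two minutes at full speed, and reload down the wall without expelling the last drop from the pipette.

Lower the plunger slowly until it meets the liquid. Tilt the tube so the bubble sits at the plunger's edge, then give a short, firm push with a slight twist to send it up the side. Ease back to your sample height, keeping a few millimetres of liquid up around the plunger so that air can't get back in, and fix it with Parafilm. Avoid flicking or pumping, which makes more foam.

If you're running warm, hold the sample at that temperature for five to ten minutes before seating the plunger, because warming brings out fresh bubbles.

With ten minutes to go, if it's still there, pull the plunger, cap the tube and add matching DPC buffer to about 450 to 500 µl. You'll lose some signal, but it will shim better than with a bubble.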